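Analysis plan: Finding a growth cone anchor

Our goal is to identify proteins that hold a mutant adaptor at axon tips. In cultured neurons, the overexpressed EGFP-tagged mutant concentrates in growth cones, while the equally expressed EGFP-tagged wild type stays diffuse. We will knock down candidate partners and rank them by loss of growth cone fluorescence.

Screening will wait until the phenotype passes a tag swap. EGFP could retain only the locally concentrated mutant despite matched overall expression, leaving us ranking modifiers of an artifact.

We will first fuse both adaptors to the unrelated monomer mCherry, preserving promoter, linker and position, and confirm wild-type function. For all four similarly expressed constructs, we will divide background-subtracted growth cone intensity by background-subtracted axon intensity. The screen proceeds if mutant enrichment exceeds replicate variation under both tags. If the tags disagree, staining of untagged mutant will decide.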